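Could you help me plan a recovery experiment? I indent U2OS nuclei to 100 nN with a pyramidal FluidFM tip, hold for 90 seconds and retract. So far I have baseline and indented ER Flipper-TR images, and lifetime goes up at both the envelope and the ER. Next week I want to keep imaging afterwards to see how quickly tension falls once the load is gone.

Change the probe first. Withdrawing a pyramid appears to stress the cell a second time, so expect lifetimes to climb past their indented values just when you hope to see recovery. Sharpened cylinders load more locally, and lifetime stays level or drops slightly when they leave.

1. Use a cylinder with a 1 µm aperture and a 50° bevel. If you also run pyramids, match their stiffness.
2. Run a force series at 1 µm/s, expecting cylinders to puncture around 10–50 nN.
3. Fix hold time and retraction speed. Take 18–40 second images before contact, throughout the hold, immediately after retraction and five minutes later.
4. Extract the long lifetime by two-exponential reconvolution, fixing the short component within each image. Keep envelope, ER and contact site separate.
5. Subtract the last lifetime in contact from the first after retraction. Never fit a positive difference as relaxation.
6. Compare that difference with drift in untouched cells and creep in cells kept indented equally long.

The evidence comes from one cell line, so pilot the size and duration in yours.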